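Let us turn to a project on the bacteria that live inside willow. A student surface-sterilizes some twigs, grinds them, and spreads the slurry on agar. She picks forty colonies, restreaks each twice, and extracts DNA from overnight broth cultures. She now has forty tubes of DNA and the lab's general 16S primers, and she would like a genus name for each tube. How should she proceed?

She should amplify and sequence as usual. Had she extracted the twigs themselves, chloroplast and mitochondrial genes could have swamped her reads. She would then pilot chloroplast-discriminating V5–V7 primers with size selection and, if host reads stayed high, add C3-spacer blocking oligos matching the offending organelles to the first PCR. Success with that varies between labs, so you would check your own tissue. But remember where her DNA came from. Restreaked cultures have left the willow behind, so there is nothing to block. She can compare her sequences with a reference database and assign genera.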